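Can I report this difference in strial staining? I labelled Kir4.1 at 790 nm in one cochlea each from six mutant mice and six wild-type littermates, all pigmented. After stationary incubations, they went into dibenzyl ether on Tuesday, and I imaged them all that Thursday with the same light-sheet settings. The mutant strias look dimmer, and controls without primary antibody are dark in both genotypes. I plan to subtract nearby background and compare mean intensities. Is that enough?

Yes, that analysis suits these data.

Strial intensity becomes suspect when cochleae have spent longer than a week or two in dibenzyl ether. The stria then develops fluorescence unrelated to the antibody, at 647 and above all 790 nm, which can surpass genuine labelling while the dye remains perfectly good. Nearby background would miss it. People with long queues should therefore clear session by session and image within a week, or use ethyl cinnamate, keeping samples unrocked either way.

Yours went in on Tuesday and were imaged on Thursday. Two days is well short of that onset, and your dark controls agree. You have no reason to change solvent or repeat the preparation.

Outline the stria blind to genotype at matching cochlear positions, check for saturated pixels, and subtract local background by the same rule everywhere. Average to one value per mouse, then compare the groups, for example with Welch's t-test. Show the individual values and report the difference with its confidence interval. If it holds up, describe it as reduced Kir4.1 immunolabelling in the mutants.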